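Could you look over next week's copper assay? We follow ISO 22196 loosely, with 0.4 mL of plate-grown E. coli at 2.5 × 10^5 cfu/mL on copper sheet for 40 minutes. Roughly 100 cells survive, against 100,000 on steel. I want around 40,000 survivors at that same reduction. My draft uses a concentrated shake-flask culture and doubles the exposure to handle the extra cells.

Change only the density. Flask-grown cells are harder to kill, and doubling the exposure would also move your reduction. Extra time seems necessary if you picture cells soaking up a fixed copper dose, but on wet metal the fraction killed appears roughly stable between 10^5 and 10^9 cfu/mL.

1. Harvest more plates, suspending the cells in 1/500 nutrient broth.
2. Prepare 10^8 cfu/mL. Expected survivors are density × volume × 10^(−R), or 10^8 × 0.4 × 0.001 = 40,000.
3. Verify this, since the evidence is slim and varies among laboratories. Run 2.5 × 10^5, 5 × 10^6 and 10^8 cfu/mL together from at least three independent cultures. Separate runs can differ by about a log.
4. Calculate R = log10(steel count / copper count), both at 40 minutes. Regress R on log10 density and see whether the slope's confidence interval excludes a change you would care about.
5. If R needs adjusting, run a time course on fresh coupons.

List the heavier inoculum among your departures from the standard.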